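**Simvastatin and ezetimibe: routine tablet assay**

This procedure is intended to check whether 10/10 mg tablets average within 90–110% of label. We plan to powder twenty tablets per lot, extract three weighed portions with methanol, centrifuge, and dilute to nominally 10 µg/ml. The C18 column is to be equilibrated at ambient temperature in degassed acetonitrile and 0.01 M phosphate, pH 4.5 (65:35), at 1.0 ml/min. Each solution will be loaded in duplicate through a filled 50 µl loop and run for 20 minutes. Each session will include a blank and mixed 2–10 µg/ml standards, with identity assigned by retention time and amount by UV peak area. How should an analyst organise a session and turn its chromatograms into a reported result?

Your samples sit at the top of the calibration range, so a lot at 110% would read 11 µg/ml, just beyond the highest standard. Detector response would have to bend sharply over that short interval to change a decision, which is unlikely at these concentrations. Adding a 12 µg/ml standard would formally cover the specification.

Simvastatin's lactone can also open in solution, lowering its peak, but pH 4.5 is near its region of best stability, and same-day losses should be small against a 10% allowance. Injecting 50 µl of neat methanol could broaden the early ezetimibe peak, but making the final dilution of samples and standards in mobile phase takes care of that.

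The procedure is suitable as planned. Equilibrate to a steady baseline, run the blank, and establish retention times with each drug, expecting ezetimibe early and simvastatin considerably later, within the 20 minute run. Make five or six injections of the 10 µg/ml mixture, looking for area RSD of at most 2%, resolution above 2 and tailing of at most 2. Run the calibration series, then the three extracts in duplicate, with a check standard after each lot and at the end agreeing within about 2%. Use a fixed wavelength at which both absorb, around 235–240 nm.

Fit area against concentration separately for each drug, correcting for standard purity. Convert sample areas to concentrations and average the duplicates. Milligrams per tablet equals concentration in µg/ml, multiplied by extraction volume in ml and dilution factor, divided by 1,000, then multiplied by mean tablet mass over portion mass. Divide by 10 mg and multiply by 100 for percentage of label. Report the mean and RSD of the three portions for each drug. The lot passes if system suitability is met and both means lie within 90–110%, or 9.0–11.0 mg per tablet.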